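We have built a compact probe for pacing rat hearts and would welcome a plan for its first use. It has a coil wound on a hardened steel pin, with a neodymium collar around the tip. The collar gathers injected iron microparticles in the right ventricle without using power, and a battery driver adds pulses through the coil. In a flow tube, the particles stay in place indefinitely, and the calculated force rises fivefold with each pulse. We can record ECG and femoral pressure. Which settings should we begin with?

Change the probe before choosing settings. The collar supplies a permanent holding field, and hardened steel stays magnetized after each pulse. Both keep the particles pressed against the wall. Pacing appears to depend on their slackening and then accelerating into it, so neither excellent retention nor a fivefold force increase shows that you will get beats.

First, remove the collar and replace the pin with a low-coercivity core, such as annealed soft iron. Confirm with a Hall probe that the field is essentially gone when the coil is off.

Next, collect with the coil alone. Find the current that gives about 0.2 T and 42 T/m at the ventricle. Hold it steady while injecting 15 mg of roughly 8 µm particles and for 30–60 seconds afterward. Do not pulse during injection.

Then pace at 5 Hz, using twice that current for 40 ms and none for 160 ms. Use square pulses, as sinusoids and ramps stimulate poorly. For a lower rate, add off-time and leave the width at 30–60 ms.

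Check the actual current on an oscilloscope. Each transition takes about inductance × current change / driver voltage, so a 2 mH coil switching 20 A with 24 V available needs roughly 2 ms. Around 20 ms is still adequate. Keep an eye on heating.

Score capture from femoral pressure, because the pulses contaminate the ECG. Expect it to last seconds, perhaps up to twenty. The decline is probably washout, which you should tolerate, since restoring the collar or shortening the pause would sacrifice capture. You can assess the loss in unwashed cryosections from hearts frozen before and after pacing, with a magnet in position.

The impact explanation is inferred, and very weak holding fields remain uncharacterized. To test your collar, pulse with it fitted, then remove it and repeat without more particles. If beats appear only then, the standing field was responsible.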